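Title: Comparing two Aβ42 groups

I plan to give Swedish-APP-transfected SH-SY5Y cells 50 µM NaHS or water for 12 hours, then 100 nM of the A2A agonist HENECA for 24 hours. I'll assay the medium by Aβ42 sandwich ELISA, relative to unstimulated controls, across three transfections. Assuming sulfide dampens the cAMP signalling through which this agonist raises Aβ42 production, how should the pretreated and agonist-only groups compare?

Let's draw the chain first. HENECA activates A2A receptors, cAMP rises, and more Aβ42 reaches the medium. Both groups get the same agonist, so we need to ask what else separates them besides dampened signalling.

We might worry that sulfide is present in only one set of ELISA samples, where it could attack antibody disulfides or inhibit the peroxidase. That error wouldn't cancel against the standards or the unstimulated control. But sulfide escapes and oxidises in open culture over minutes to hours, and we collect 36 hours after adding just 50 µM. The plate is also washed before the enzyme step, so meaningful interference is very unlikely. That rapid loss does mean we are testing a lasting effect of a brief exposure, but your assumption grants us the dampening.

Next, we are measuring medium, so fewer cells or less APP would also look like reduced production. To mislead us, that loss would have to rival the agonist's effect. This dose is well below those usually toxic to cultured cells, and splitting each transfection across the groups matches APP delivery. Dividing both groups by the same unstimulated value also preserves their order.

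Finally, sulfide might lower basal Aβ42 as well as the stimulated portion. That would push in the same direction, so it affects how we attribute the drop without changing the prediction. A NaHS-only well would separate the two.

So we expect the NaHS-pretreated group to have less Aβ42 than the agonist-only group. HENECA alone should rise above 100% of the unstimulated control, and pretreatment should bring that back towards 100%, remaining above it if the inhibition is partial.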